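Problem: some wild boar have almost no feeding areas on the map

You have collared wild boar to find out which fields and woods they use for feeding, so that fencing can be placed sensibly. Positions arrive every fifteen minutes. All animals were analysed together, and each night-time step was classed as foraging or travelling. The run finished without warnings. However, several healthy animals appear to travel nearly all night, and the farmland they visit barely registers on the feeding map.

Likely cause: These boar may search loosely across whole fields while others root in small patches. A pooled hidden Markov model with one search state has to split the intermediate movement, and part of it ends up in transit. Animals that favour wide searching lose the most foraging time and area.

Diagnosis: Display their decoded tracks and the fitted step distributions. Slow, winding routes marked as transit and strongly overlapping distributions point to a missing state. A clean run does not rule this out.

Remedy: Set bedded periods and unreliable fixes as separate known states, choosing thresholds that suit your collars. Refit the pooled data with two movement states and with three. Give steps a gamma distribution and turns a wrapped Cauchy distribution with mean zero, and take the best likelihood from around 25 plausible random starts. The shortest, least directed steps are focused search, the intermediate ones broad search, and the longest, straightest ones transit.

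Compare the maps side by side, treating BIC as advisory because it leans towards more states. Adopt three if transit now contains only rapid, directed journeys. Look in the transition matrix for broad search serving as the way into and out of focused search.

Then give each boar's focused, broad and combined search next to its original budget. Check whether the apparent travellers still differ from the rest before interpreting their behaviour.

Rebuild the map from two logistic mixed models, each with habitat predictors and a random intercept per boar. Model search against transit, then focused against broad search, and multiply: P(focused) = P(search) × P(focused | search).

What will not help: Scaling up everyone's foraging time fails because the shortfall is uneven. Fitting each boar alone weakens comparability and still allows it just one search scale.

Limits: Return to two states if the third makes no sense on the tracks. Slow travel and unflagged rest can both resemble search, so treat the mapped areas as putative feeding sites until cameras or accelerometers confirm them.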